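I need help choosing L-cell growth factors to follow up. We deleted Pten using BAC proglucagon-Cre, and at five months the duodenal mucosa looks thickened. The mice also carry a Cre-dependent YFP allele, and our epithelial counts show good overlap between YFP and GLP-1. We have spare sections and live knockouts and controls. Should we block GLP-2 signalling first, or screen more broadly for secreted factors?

BAC proglucagon-Cre recombines in hormone-negative mesenchymal cells inside villi as well as in L cells. These labelled cells appear after birth, and losing a tumour suppressor in them can apparently drive overgrowth. Your epithelial counts exclude them, so establish the responsible compartment before choosing any factor.

Stain five-month knockouts and Cre-positive reporter controls for GLP-1, vimentin and α-smooth muscle actin. You need both mesenchymal markers because either can miss some cells. Make the lamina propria a primary scoring compartment, and examine many villi in thickened and ordinary mucosa. Identify cells by location, shape and hormone content, since some L cells express vimentin. Compare the fraction of YFP-positive cores between genotypes, as deletion may expand this population.

Next, separate epithelium from stroma. Test Pten expression in control fractions and recombination in knockout fractions. If both compartments express it, see whether an epithelium-restricted driver, ideally an endocrine one, reproduces the thickening.

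Evidence for a stromal effect is limited to Lkb1, so Pten remains an open question. Pursue L-cell factors if these checks support an epithelial origin.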